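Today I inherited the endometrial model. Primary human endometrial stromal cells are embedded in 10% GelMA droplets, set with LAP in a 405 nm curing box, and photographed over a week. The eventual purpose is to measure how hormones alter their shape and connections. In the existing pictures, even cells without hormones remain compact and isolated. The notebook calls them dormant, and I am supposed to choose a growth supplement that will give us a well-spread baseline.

Nothing in these photographs distinguishes dormant from dying, and supplements will not revive dead cells. Live/dead staining comes before any shopping. I know that pancreatic stellate cells can die and stay round after seemingly harmless LAP curing, with radicals the presumed culprit. Whether endometrial stroma behaves likewise is uncertain. If I find death, I will expose cells without gel to LAP, light, the pair or neither. Harm from the pair alone would point to the cure.

My main remedy would be to build up the cells' defenses in advance with N-acetylcysteine, which mops up radicals and feeds glutathione synthesis. The droplets need radicals to set, so washing away the excess matters.

The stock is 1 M, or 163 mg/mL in water, taken to pH 7 with sodium hydroxide. One flask gets 5 mM in its medium for two hours at 37 °C right before collection, and a sister flask goes without. A stronger dose is not necessarily better. Both are washed with PBS three times, detached and pelleted.

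Each pellet goes into 10% GelMA and 0.1 mg/mL LAP in complete medium, at a million cells per mL. I must watch the units, as this is 0.01% w/v. Then I cure at once and return the droplets to regular medium. Irradiance multiplied by time gives dose, so my starting point of 5.5 mW/cm² for 120 seconds delivers 660 mJ/cm². I want the least initiator and light that make a firm enough droplet.

Success would mean fewer dead cells and an interconnected culture within a week, though I should not expect full rescue. I will back up the staining with annexin V/propidium iodide cytometry on droplets digested for 30 minutes in 3 mg/mL collagenase. I will also measure ACTA2, CTGF, IL6 and LIF beside monolayers in case the procedure activates the cells. Hormone responses and longer cultures will need their own validation.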